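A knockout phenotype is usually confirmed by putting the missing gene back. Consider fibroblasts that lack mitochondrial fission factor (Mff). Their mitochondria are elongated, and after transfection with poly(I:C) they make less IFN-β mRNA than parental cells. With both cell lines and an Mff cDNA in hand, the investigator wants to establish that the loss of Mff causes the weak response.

Most people would first select a stable line expressing wild-type Mff. That line may regain fission while IFN-β stays near the knockout level. Stably expressed Mff can become excessively phosphorylated at its AMPK site, serine 146 (numbering varies by isoform). The phosphorylated protein favors fission, whereas the unphosphorylated protein supports MAVS signaling. Neither an Mff band nor shorter mitochondria therefore proves that antiviral function is back.

Instead, transfect wild-type Mff transiently, without selection. Give parental and knockout controls equal amounts of empty vector, include unstimulated wells, and keep all cultures well fed. After about 24 hours, transfect 1 µg/mL low-molecular-weight poly(I:C), and measure IFN-β mRNA eight hours later. Blot parallel wells for phosphorylated and total Mff. Look for a ratio close to the parental one, with IFN-β above the empty-vector knockout.

Where a stable line is essential, use non-phosphorylatable S146A, which restores induction but largely escapes AMPK control. The evidence is limited to plasmid-selected fibroblasts, so measure phosphorylation in whichever system you use.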